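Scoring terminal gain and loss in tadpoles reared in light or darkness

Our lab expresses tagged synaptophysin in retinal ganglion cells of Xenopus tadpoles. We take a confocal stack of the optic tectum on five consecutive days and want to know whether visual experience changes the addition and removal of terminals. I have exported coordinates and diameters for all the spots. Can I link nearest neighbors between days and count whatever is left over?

Clusters of vesicle protein in growing axons can travel, break apart and join within minutes. Your leftovers would therefore include survivors, counted once as removed and again as added. Filtering by diameter won't rescue this, because large clusters are mobile too, and a generous linking distance will connect unrelated spots. The overestimate is probably worst at early stages, and any effect of rearing on mobility would look like an effect on turnover.

Get net change from your existing data, and collect fast recordings for individual behavior.

1. Identify the same tectal volume each day, using vessels or other landmarks. Detect spots in 3D with one set of parameters, trying 0.5–5 µm diameters first.
2. Drop sessions with an obscured view or a shift in average spot intensity, which can imitate gain or loss.
3. Work out D = count/volume, then 100 × (D₂ − D₁)/D₁. Five days leaves little room for three-day averaging. Equal addition and removal cancel, and tectal growth can dilute density.
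4. Inspect each field's curve before combining them, and group fields by tadpole in the statistics.
5. At every age in both conditions, take a stack twice a minute for up to 30 minutes. Link spots in 3D within these recordings, starting with a movement threshold of 0.1 µm/s and confirming that it clears stationary jitter.
6. Divide small from large spots with a Gaussian mixture fit to diameters. Give each group's proportion moving in a fixed period, such as five minutes.
7. For those that move, give speed, along with path length and net displacement per unit of recording time.
8. Calculate 100 × events/(puncta × minutes) once for splits and once for merges.

This advice draws on limited work in mouse cortex, so let your recordings show whether tadpole spots stray beyond your linking distance. Also, without a postsynaptic label, some could be cargo or unpartnered terminals.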